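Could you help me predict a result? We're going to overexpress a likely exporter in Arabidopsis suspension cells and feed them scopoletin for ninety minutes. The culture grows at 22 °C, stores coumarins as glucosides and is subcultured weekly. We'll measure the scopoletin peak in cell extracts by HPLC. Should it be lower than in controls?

Not necessarily. You're following one chemical form of something that has several, and a narrow assay treats altered material as missing. In zebrafish eggs, for instance, sugar chains capped with a second galactose resist an enzyme used to reveal terminal galactose, and so score negative despite carrying it.

Your overlooked form is the glucoside, scopolin, which elutes separately, so cellular content will read low. In tobacco cells fed fraxetin, an exporter can even push the free compound up while the bigger conjugate pool falls, mimicking import. For your cells that reversal is only a suspicion.

Start by comparing fed and unfed controls by LC-MS, which also reveals the endogenous background. If conjugation is appreciable, judge direction from scopoletin plus its conjugates in both cells and medium. Your HPLC will serve if you run each fraction before and after β-glucosidase and confirm complete hydrolysis. Work in moles per flask and check recovery. An exporter should lower the proportion held in the cells, whatever the free peak does.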